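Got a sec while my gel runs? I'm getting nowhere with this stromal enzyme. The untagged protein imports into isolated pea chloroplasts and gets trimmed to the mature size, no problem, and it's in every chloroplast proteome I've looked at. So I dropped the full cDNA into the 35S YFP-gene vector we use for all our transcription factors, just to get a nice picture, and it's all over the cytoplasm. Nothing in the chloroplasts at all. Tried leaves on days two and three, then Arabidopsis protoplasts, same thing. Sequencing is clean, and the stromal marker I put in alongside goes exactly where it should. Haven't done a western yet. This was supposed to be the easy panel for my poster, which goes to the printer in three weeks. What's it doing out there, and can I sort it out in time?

Your YFP-gene vector almost certainly puts YFP in front of the transit peptide, which needs to be at the N terminus for import, so the fusion stays in the cytosol. Three weeks is enough to fix that.

- Order primers today and clone the full coding sequence, with its transit peptide but no stop codon, in frame into a gene-YFP vector. Allow a week, including sequencing.
- Test it overnight in protoplasts with your stromal marker, and transform Agrobacterium in parallel for leaf pictures around the end of week two.
- Build transit peptide-YFP alongside, keeping about 20 mature residues, in case the full fusion aggregates or expresses poorly.

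Skip the western unless the new fusion is cytosolic too, then check for free YFP. If cloning stalls, your pea import gel makes a convincing panel.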